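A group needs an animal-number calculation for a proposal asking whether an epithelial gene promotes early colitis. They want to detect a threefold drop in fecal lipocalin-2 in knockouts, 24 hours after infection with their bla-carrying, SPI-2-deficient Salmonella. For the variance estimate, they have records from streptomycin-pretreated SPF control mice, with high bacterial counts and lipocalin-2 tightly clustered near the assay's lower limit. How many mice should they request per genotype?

Fecal lipocalin-2 reflects inflammation, which can be nearly absent even when the gut is densely colonized. For an SPI-2 mutant on day one, its level depends strongly on which microbes survived pretreatment. Streptomycin can leave SPF mice barely inflamed despite functional SPI-1.

Write a control reading as B + R, where B is background and R is the response to infection. If the knockout retains a fraction f of that response, the observed fold difference is (B + R)/(B + fR). When R is near zero, this ratio approaches one whatever the gene does. Readings at the assay floor also understate the variance. The existing records would therefore suggest a small experiment with little chance of answering the question.

The first task is to make R large. Ampicillin leaves a different community and can raise day-one readings on the order of a hundredfold.

1. Establish that the existing strain is ampicillin-resistant, so residual antibiotic will not suppress it.
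2. Set up a pilot with littermates, since separately bred lines can differ through their microbiota alone.
3. Give all animals one oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water.
4. Twenty-four hours later, sample feces to verify low lipocalin-2, then deliver 5 × 10^7 CFU orally.
5. After one more day, check that controls have roughly 10^9 CFU/g, lipocalin-2 well clear of 200 ng/g, and histological inflammation of the cecum.
6. Estimate s, the within-genotype standard deviation of log10 lipocalin-2, leaving out the streptomycin records.
7. For 80% power at a two-sided 5% level, use n ≈ 16s²/d² per genotype, where d = log10(3) ≈ 0.48. Use a t-based calculation if n is small.

The gain from ampicillin rests on limited evidence from a single institution, so the request should depend on this colony's own pilot.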